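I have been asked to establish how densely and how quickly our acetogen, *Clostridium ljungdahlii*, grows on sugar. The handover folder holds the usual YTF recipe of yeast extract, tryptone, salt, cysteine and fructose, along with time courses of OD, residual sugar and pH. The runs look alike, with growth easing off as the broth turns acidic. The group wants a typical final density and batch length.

I could average these runs and blame acid, but that recipe has no iron supplement. Iron-starved cells keep fermenting while building little biomass, and they do so reproducibly. First I will divide each fall in sugar by its sampling interval. A long, flat rate with sugar left would suggest another limitation. Then I will split one preculture between plain medium and medium with 20 µM extra iron(II). At 5 g/L fructose, I expect denser cultures in roughly half the time, though our lots need checking. If iron removes the plateau, I will report the supplemented values. Otherwise, I will test other nutrients, then pH.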